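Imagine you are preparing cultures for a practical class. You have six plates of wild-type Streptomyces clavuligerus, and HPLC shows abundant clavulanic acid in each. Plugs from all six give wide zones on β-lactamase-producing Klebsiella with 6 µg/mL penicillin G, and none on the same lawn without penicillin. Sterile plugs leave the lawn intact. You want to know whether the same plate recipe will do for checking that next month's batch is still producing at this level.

Before answering, recall when the penicillin dose causes trouble. If an isolate makes a feeble inhibitor, or very little of a good one, the enzyme left active can probably still dispose of 6 µg/mL. You see no zone and wrongly write the isolate off. That is why unknown isolates are tested at 0, 6 and 60 before anyone calls them negative.

Now look at what is on your bench. These cultures make abundant clavulanic acid, as the chemistry has established, and your only question is whether abundant production continues. The customary dose does that job well. If next month's zones disappear, the batch has failed your check whether or not a trace of inhibitor remains.

So keep the recipe. Add 10 µL of 60 mg/mL penicillin G to each 100 mL of indicator agar, cut equal plugs from cultures of the same age, and run the controls you already use. If the zones are similarly wide and still depend on penicillin, hand the cultures to the class.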